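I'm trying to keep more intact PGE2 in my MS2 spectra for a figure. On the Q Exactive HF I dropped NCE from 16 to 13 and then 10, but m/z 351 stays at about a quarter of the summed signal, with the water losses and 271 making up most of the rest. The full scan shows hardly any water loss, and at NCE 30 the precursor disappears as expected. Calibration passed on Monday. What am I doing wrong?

Probably nothing. On the Q Exactive HF, lipid mediator spectra often barely change below about NCE 18, even though it accepts settings down to 10, so your three settings are effectively the same. The cause is uncertain, but there may be a floor on the energy ions receive in the HCD cell. PGE2 is fragile enough for that to produce 333, 315 and 271. Full scan ions skip the HCD cell, and your clean full scan argues against the source.

To check, compare replicate scans at NCE 10, 18 and 20, going higher if all three agree. Lowering NCE only helps until you reach the flat stretch. Then run targeted SIM on 351.218 with the same isolation window and AGC target, using a range that includes the fragments if the software allows. Otherwise, compare its absolute intensity with the full scan. If 351 survives, the HCD step is the likely cause. If it drops, try a wider window of 3 to 4 m/z, since isolation is costing you ions. One MS2 run at a lower AGC target, around 5e4, is also worth trying, although I'd expect little gain.

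For the figure, I'd use the NCE 10 spectrum, averaged across the peak, as a quarter of the summed signal is a clearly visible precursor. Put the full scan or SIM spectrum above it to show the intact ion, labelling each panel. If 351 must dominate a true MS2 spectrum, try a triple quad or QTOF at about 5 eV.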